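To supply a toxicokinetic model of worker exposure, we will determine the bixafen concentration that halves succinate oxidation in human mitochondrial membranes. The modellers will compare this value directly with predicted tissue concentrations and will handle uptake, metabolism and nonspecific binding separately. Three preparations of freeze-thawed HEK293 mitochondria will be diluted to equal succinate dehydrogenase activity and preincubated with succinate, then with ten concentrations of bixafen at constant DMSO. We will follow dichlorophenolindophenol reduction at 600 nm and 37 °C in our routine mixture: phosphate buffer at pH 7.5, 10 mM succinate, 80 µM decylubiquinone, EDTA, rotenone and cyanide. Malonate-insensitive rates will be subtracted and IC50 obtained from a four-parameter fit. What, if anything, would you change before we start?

The signal at 600 nm reports dye reduction, which in this mixture comes mainly from electrons passing through complex II to added decylubiquinone. Bixafen acts at the quinone-binding site, so the assay does include the relevant step. There is no phenazine methosulfate to carry electrons around that site, and any direct dye reduction upstream should appear as a residual plateau.

Other routes look adequately controlled. Malonate subtraction removes unrelated reduction, rotenone blocks complex I, and cyanide prevents electrons from escaping through the oxidase. Succinate preincubation relieves oxaloacetate inhibition. The high succinate concentration should not displace bixafen, which binds elsewhere, and the modellers are handling nonspecific binding.

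Decylubiquinone is harder to dismiss. It uses the pocket that bixafen blocks, so the dye reports how well the inhibitor holds that pocket against 80 µM of an artificial substrate. To the extent that they compete, the IC50 depends on that arbitrary concentration. This would be acceptable for ranking compounds, but here the number will be compared directly with tissue levels, where the competitor is the membrane's own ubiquinone-10. None of the modellers' corrections covers that difference, and an inflated IC50 would understate the risk to workers.

Extrapolating to zero decylubiquinone would estimate an inhibition constant, but tissue is not free of quinone either. These membranes already contain their native pool, and freeze-thawing should give added cytochrome c access to complex III. Its reduction can therefore report succinate oxidation through the natural carrier on the same instrument.

I would replace decylubiquinone and the dye with oxidized cytochrome c and measure initial rates at 550 nm, keeping the remaining design. As the one check, I would confirm in a pilot that complex III capacity comfortably exceeds the succinate-driven rate, including at the highest bixafen dose, so that a downstream bottleneck does not distort the curve. I am fairly confident that this gives the more transferable value, although I cannot predict how far it will differ from the routine one.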